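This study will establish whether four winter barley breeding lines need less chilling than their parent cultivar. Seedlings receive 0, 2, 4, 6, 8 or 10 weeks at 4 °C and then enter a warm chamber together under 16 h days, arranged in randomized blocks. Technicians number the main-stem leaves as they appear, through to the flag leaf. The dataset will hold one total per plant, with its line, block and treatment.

Final leaf number will be the primary outcome. That choice would be unsafe in timothy, whose heading can respond strongly to cold with little change in leaf count. The material here is winter barley, a cereal in which the count falls until vernalization is saturated, so the standard analysis applies.

We will model leaf number using line, chilling duration and their interaction, with block included. For each line, we will then fit a declining segment followed by a plateau. The breakpoint will estimate the weeks needed for saturation, and the unchilled mean minus the plateau will estimate the size of the response.

Each breeding line's breakpoint will be compared with the parent's, with a 95% confidence interval for the difference. An interval wholly below zero will support a shorter requirement. A line with a consistently low count across treatments will be reported as showing no detectable response under these conditions. Where counts are still declining at ten weeks, we will report that saturation was not demonstrated. Plants lost before flag leaf emergence will be listed separately.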